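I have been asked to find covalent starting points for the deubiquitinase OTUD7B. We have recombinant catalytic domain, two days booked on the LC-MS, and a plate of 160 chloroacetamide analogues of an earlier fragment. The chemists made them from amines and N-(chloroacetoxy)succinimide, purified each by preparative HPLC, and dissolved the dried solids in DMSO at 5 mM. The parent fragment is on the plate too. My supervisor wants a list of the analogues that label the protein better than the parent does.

First I should work out what will reach the protein besides the compounds. When this chemistry is screened crude, leftover ester can acylate the protein, so people often quench it with hydroxylamine. That carries into the assay and can wipe out the intact-protein signal of some targets, including OTUD7B. With crude mixtures, I would test tolerance first and consider screening unquenched.

These compounds, though, went through preparative HPLC and were redissolved from solids. There is no ester to quench and no hydroxylamine to carry over. A tolerance test would answer nothing about this plate, so I will run the ordinary screen.

1. I will check that the protein with 1% DMSO gives a clear spectrum at the expected mass.
2. I will dilute each stock a hundredfold, to 50 µM, with 1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl. DMSO wells and the parent at 50 µM will go on the same plate.
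3. After 24 hours at 4 °C, I will acquire and deconvolute the intact-protein spectra.
4. I will look for a gain equal to the compound's mass minus that of HCl. Percentage labelling is 100 times that adduct's intensity divided by the summed intensity of all forms of the protein.
5. I will call a hit wherever the single adduct exceeds the parent's labelling, and exclude compounds that add more than once.
6. I will repeat the hits from fresh dilutions and rank them.

That ranking is the list my supervisor wants. Higher labelling may only reflect greater reactivity or lipophilicity, so the best compounds will need a separate check, such as competitive profiling in lysate, before we call them selective. The plate can be used as supplied, and I can set it up the day before our booking.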